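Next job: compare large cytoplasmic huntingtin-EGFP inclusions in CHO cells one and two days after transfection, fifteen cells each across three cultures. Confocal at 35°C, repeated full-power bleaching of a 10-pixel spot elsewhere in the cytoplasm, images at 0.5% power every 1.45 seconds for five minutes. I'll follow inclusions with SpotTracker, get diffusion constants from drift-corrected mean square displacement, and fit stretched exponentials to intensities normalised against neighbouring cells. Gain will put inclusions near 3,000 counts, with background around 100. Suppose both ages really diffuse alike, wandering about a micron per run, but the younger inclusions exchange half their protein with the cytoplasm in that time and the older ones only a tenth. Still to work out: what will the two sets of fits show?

Fading could worsen localisation and make younger inclusions seem more mobile. However, they will fall only to roughly 1,550 counts, against 2,700 for older ones. Both stay far above the background of 100, so tracking errors should be tiny beside a micron of movement.

The displacement fits should therefore give similar diffusion constants, roughly 1 µm² divided by (4 × 300 s), or 0.001 µm²/s. The intensity fits will separate the ages clearly. Assuming rapid cytoplasmic bleaching and stretching exponents near one, time constants will be roughly 430 seconds for younger inclusions and 2,800 for older ones, the latter a loose extrapolation. The fits will show equal mobility but much slower exchange with age.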